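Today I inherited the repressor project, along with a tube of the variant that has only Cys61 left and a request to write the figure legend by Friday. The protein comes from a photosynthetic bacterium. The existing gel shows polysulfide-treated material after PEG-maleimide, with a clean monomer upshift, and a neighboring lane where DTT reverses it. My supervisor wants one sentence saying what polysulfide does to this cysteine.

A labeled lane shows what survives labeling, and sulfur bridges between subunits may not. So I can argue for sulfur incorporation, but every molecule might have been a covalent dimer beforehand.

I'll repeat the treatment and run three portions on a non-reducing gel without boiling: unlabeled, PEGylated, and PEGylated then reduced. Dimer intensity over dimer plus monomer in the first lane will estimate crosslinking. Monomer there would support a persulfide or longer chain, while dimer lost on labeling would suggest a bridge. Until then, my legend must allow both.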